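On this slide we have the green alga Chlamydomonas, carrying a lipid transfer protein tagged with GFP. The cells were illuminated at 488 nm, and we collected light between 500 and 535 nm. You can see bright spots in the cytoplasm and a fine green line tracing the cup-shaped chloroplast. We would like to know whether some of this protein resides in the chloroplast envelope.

First ask what is glowing. Although chlorophyll peaks in the red, chloroplasts also emit green light, which can trace their edges without any GFP. Shape therefore settles nothing. Record an emission spectrum at every pixel, then unmix it using two references, known GFP and chloroplasts from untagged algae. Alternatively, test whether the line shares the fluorescence lifetime of known GFP, typically 2–3 nanoseconds, or the usually shorter lifetime of the chloroplast interior. Consider an envelope assignment only once one of those measurements identifies GFP in that line.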